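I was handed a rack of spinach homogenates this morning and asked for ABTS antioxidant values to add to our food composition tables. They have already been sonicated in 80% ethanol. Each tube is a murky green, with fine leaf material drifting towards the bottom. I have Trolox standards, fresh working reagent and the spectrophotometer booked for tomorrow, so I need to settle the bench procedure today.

I need a clear liquid in the cuvette, but I don't need one during the reaction. Those fragments may still hold antioxidants despite sonication. If I remove them now, that activity never gets counted, and using a centrifuge instead of a filter would discard it too.

So I'll mix before every transfer, let the murky aliquot react fully, push it through 0.22 μm Nylon 66 and read straight away. Trolox standards and reagent blanks will get the same handling, with staggered starts to keep incubation times equal.

ABTS measures fading, so dye sticking to the nylon would look like activity. I'll read reacted standards with and without filtration before trusting it. I also want a filtered spinach blank without ABTS, and two dilutions that agree.

Early clarification can cost roughly a fifth of the ABTS response in juice, but the evidence is narrow and leaves may differ. I'll split a few extracts and work out 100 × (1 − value cleared before / value cleared after). Only if that is negligible will I clear the rest first.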